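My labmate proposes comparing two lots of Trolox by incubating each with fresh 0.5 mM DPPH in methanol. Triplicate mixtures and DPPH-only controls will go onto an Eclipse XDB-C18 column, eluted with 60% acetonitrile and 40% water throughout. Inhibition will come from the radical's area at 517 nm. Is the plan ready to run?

Yes, it is. DPPH is converted to DPPH-H during C18 runs when an unbuffered gradient starts rich in water, and that can shrink the radical peak without any antioxidant. This plan holds acetonitrile at 60% throughout, so the radical never meets that aqueous start, and the eluent contains no acetic acid to degrade it. There is no reason to raise the concentration or add an elution comparison. Keep 0.5 mM, match the incubation times, and compare the lots using 100 × (1 − sample area/control area).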